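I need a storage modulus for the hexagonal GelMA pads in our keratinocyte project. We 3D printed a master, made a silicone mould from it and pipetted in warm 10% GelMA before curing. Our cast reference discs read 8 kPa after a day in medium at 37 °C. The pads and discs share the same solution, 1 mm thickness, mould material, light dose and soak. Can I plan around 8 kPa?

The usual approach is to carry over the cast value, and its flaw is that it assumes fabrication leaves the material unchanged. That assumption can fail when GelMA is extruded into a gelatin microparticle bath. Such prints can be over ten times softer, probably because trapped particles melt out and leave pores.

Your printer only made the master. The GelMA itself was pipetted into a mould and never met a bath, so your pads are castings. Plan around 8 kPa with no correction.

1. Report the mean and standard deviation of the reference discs across independent preparations, together with the test temperature, strain and frequency.
2. State that the value is the bulk G′ of companion discs made and soaked under matching conditions.
3. Keep the thickness and light dose matched, and cast fresh references whenever the GelMA lot changes.

If you would like routine confirmation, punch an 8 mm disc from a spare pad and test it at the reference settings. It should agree within ordinary sample scatter.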